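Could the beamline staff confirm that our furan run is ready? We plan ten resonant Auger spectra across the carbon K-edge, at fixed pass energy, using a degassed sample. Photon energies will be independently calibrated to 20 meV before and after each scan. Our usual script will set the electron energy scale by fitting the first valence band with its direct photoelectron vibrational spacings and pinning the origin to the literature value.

Monochromator drift is the usual worry, but your bracketing calibrations cover it. I am more concerned that the script carries a template from one excitation process into another. A core-excited molecule starts to deform before it decays, which redistributes vibrational intensity, and exciting equivalent atoms can break symmetry and bring in new modes. A fit may then converge with its origin on the wrong peak.

Furan has two pairs of equivalent carbons, so I suspect this could affect you, although only the spectra can settle it. An excited level fitted as the origin would make all your binding energies too low, by an amount that could change between scans.

Please add a non-resonant valence spectrum at matched resolution, calibrated on its origin. Compare every isolated one-hole band with its shape in all ten resonant spectra, allowing height and offset to float. If the origin stays clearly identifiable, you can keep it. Otherwise, use the prominent peak of the least altered band, even a broad one. Have the script shift each axis so that this peak lies at the photon energy minus the same peak's direct binding energy.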